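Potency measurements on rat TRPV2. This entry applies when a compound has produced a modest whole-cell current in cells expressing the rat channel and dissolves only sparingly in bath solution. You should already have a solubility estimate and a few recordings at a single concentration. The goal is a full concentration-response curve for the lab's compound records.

1. Ramp once to about 60 °C in agonist-free solution, because unprimed channels barely respond, even when warm.
2. Settle at 42 °C, below the heat threshold, for the entire series. At room temperature, even primed responses can take too long to finish rising.
3. Record a baseline there and subtract it, so standing current is excluded.
4. Raise the concentration only after each plateau, since early readings distort the curve.
5. Label the EC50 as apparent under these conditions. They rest on sparse evidence, so confirm that your top concentrations level off.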